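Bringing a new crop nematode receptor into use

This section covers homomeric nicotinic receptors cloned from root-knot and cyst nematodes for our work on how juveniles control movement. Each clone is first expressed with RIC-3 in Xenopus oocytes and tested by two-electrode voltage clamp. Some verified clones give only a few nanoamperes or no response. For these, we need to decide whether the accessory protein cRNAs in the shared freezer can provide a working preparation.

1. Run receptor plus RIC-3 alongside a proven related receptor. These establish the baseline and show that the oocytes can express a channel.
2. Make three more groups, supplementing the baseline with NRA-2, NRA-4 or EMC-6 individually. Helper effects do not simply add up, and a cocktail can erase a current that its ingredients would each support. Include candidates from any cocktail that has already failed.
3. Deliver 12.5 ng of each cRNA in 50 nL, and challenge 12 to 15 cells per group with 100 µM acetylcholine. Rescued currents tend to be small and variable.
4. Compare groups on the same day, continuing to day three or later, because weak expression builds slowly.
5. Verify the strongest group in a second batch. This guidance derives largely from one filarial receptor and may not transfer to plant parasites.
6. Extend that group by one protein at a time, accepting only additions that increase its current. Even NRA-2 with NRA-4 can help or harm.
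7. Try pairs if no single helper works. Equalize total RNA with an unrelated cRNA to separate interference from overload.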